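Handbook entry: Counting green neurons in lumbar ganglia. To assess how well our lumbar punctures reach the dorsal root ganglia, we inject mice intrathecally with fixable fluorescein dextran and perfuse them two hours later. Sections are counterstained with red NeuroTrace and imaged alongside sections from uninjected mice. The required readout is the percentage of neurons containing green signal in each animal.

Weeks of strong AAV9-GFP expression can leave bright neurons without NeuroTrace staining, which calls for searching the green channel and scoring damage. Two hours of dextran involves no vector or overexpression, so count as usual.

1. Outline nucleated NeuroTrace neurons on coded images with green hidden, so that brightness cannot influence selection.
2. Set one threshold from uninjected ganglia, because neurons autofluoresce.
3. Report 100 × positive neurons/outlined neurons for each mouse, because the animal is the replicate.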